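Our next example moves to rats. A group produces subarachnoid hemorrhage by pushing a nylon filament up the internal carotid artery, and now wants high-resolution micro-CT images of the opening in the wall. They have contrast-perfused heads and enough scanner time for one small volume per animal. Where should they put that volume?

Most people would center it on the carotid bifurcation, following the diagrams. But in C57Bl/6 mice, the filament usually appears to exit earlier, near a sharp bend just inside the skull. The site varies between animals, and probably with strain or filament size. That evidence is limited and may not transfer to rats, so check. In freshly euthanized pilots, leave your filament in place after perforation and trace its exit. Then scan from the carotid canal through the bifurcation, including the beginnings of both branches, and confirm a wall breach.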